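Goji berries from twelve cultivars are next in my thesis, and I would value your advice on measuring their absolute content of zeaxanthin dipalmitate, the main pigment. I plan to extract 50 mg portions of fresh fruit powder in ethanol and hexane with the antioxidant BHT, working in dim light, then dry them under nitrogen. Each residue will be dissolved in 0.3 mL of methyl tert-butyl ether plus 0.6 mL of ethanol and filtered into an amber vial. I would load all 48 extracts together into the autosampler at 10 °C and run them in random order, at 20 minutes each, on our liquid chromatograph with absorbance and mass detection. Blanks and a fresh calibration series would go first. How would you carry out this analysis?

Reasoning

Oxidation and isomerization are the familiar worries with carotenoids, but BHT, dim light, nitrogen and amber vials cover them reasonably well. Ester cleavage should also be slow in cool, neutral solvent. Mass detector response can drift over a long run, but you can quantify by absorbance near 450 nm and use the masses for identity.

Whether the pigment stays dissolved is less clear. An alcohol-rich solvent and a chilled tray suit free zeaxanthin, which has two hydroxyl groups. In your compound, both are capped with sixteen-carbon fatty acids, giving a waxy molecule of about 1,046 daltons that dissolves poorly in ethanol. If your berries contain around 1 mg per gram, each vial holds 50 micrograms in 0.9 mL, two-thirds of it ethanol. The ether may dissolve everything initially, yet adding ethanol and cooling to 10 °C could leave the solution supersaturated.

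Timing then matters, because 48 runs of 20 minutes take 16 hours, on top of calibration. Crystals could form slowly after filtration and settle or cling to the glass, unnoticed in amber vials. Your fresh standards would run before this happened, so the calibration would look excellent while later samples read low. Random order would only spread that loss among cultivars, and the richest could lose the most, distorting both absolute contents and differences.

I therefore see precipitation in the autosampler as the main risk, plausible enough to change the schedule, although I cannot be sure without knowing the solubility in your mixture. Keep your extraction and random order, but store the dried residues under nitrogen at −80 °C, then dissolve and filter about three at a time, injecting within an hour from a tray near 20 °C. Before committing the thesis samples, inject a pigment-rich trial extract immediately and repeatedly over two hours under those conditions. If its peak area holds within about 5 percent, use those small batches, and otherwise dissolve each residue just before its injection.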